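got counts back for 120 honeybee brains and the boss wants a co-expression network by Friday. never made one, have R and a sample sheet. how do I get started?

Use the WGCNA package in R. Your 120 samples are plenty, and a first network takes about a day on a laptop.

1. Install WGCNA, DESeq2 and limma through BiocManager. Load the raw counts and confirm that the columns match the sample sheet's order.
2. Keep genes with at least 10 counts in a quarter of the samples, then normalise with DESeq2's vst. Don't select genes by differential expression, as that biases the network.
3. Plot a PCA coloured by batch, colony and your biological groups. Drop clear technical failures. Remove batch effects with limma's removeBatchEffect, unless batch coincides with the groups you care about, in which case the two can't be separated.
4. Even if the PCA looks clean, calculate each gene's Spearman correlation with log library size (the log of the filtered raw counts' column sums). Normalisation can leave depth trends that create or hide co-expression. If well over 5% of genes fall outside ±0.18 (2/√n), rerun removeBatchEffect with log library size in its covariates argument, again unless it coincides with your groups.
5. Transpose the matrix so samples are rows, call it datExpr, and check it with goodSamplesGenes.
6. Run pickSoftThreshold with networkType = "signed". Choose the lowest power giving a scale-free fit around 0.8, or use 12 if none does and the checks above show no technical problem.
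7. Run blockwiseModules with that power, networkType = "signed", corType = "bicor", maxPOutliers = 0.1, minModuleSize = 30 and mergeCutHeight = 0.25. Set maxBlockSize above your gene count if memory allows (16 GB usually handles it).
8. Relate each module's eigengene, its summary expression profile, to your traits. Bees from one colony aren't independent, so account for colony, for example as a random effect in lmerTest, and adjust the p-values with FDR.
9. Rank hub genes with signedKME, and try g:Profiler for enrichment, using your filtered genes as the background.

If you get one giant module, revisit the PCA for a dominant batch or biological split. A module full of major royal jelly protein genes may reflect hypopharyngeal gland contamination from dissection. If you hit an odd error about cor, restart R and load WGCNA last.

For Friday, bring the module dendrogram, a heatmap of modules against traits, and the top ten hubs from each interesting module.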